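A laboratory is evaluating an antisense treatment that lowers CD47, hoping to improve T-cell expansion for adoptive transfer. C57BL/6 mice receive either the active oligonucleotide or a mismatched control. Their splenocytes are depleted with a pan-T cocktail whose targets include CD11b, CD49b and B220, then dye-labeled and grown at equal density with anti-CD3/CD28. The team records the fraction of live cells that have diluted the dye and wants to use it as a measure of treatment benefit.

Begin with what enters the well. Negative selection retains whatever its antibodies miss, including immature NK cells that lack CD11b, CD49b and B220. CD47-deficient spleens contain more of these cells, so knockdown may change the product even when handling is identical.

If N live cells are plated and a fraction p is CD3+, the well receives N × p T cells. Equal N with unequal p means unequal seeding. To obtain D T cells, one must plate N = D/p.

Next consider growth. The NK cells also divide, probably using IL-2 from their neighbors, and those from knockouts divide more. Let f be the contaminant fraction at harvest, and let T and C be the divided fractions of T cells and contaminants. Among H harvested cells, H × (1 − f) × T are divided T cells and H × f × C are divided contaminants. Adding these and dividing by H gives the ungated reading:

U = (1 − f) × T + f × C.

The error, U − T, is therefore f × (C − T). It can have either sign, and treatment can move U while T stays constant. Measuring T itself requires these steps.

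1. Before labeling, Fc-block every preparation from both groups and stain for viability, CD3, CD4, CD8 and NK1.1. Position the NK gate with unfractionated spleen. DX5 would miss the escaping cells.
2. Express CD3+, CD4+, CD8+, CD3−CD4−CD8− and CD3−CD4−CD8−NK1.1+ cells as fractions of live singlets. Examine any large unexplained remainder with CD122.
3. If carryover differs, consider NK1.1 depletion or CD4/CD8 sorting for both groups, then remeasure p.
4. Plate D/p cells.
5. Restain at harvest. Since activation lowers CD3, obtain T from NK1.1-negative CD4+ and CD8+ cells, and compare it with U.

The equation does not cover contaminants altering T itself, so any benefit must also survive further purification. Evidence is sparse and these remedies are unvalidated, which makes the laboratory's own measurements of f and C essential.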